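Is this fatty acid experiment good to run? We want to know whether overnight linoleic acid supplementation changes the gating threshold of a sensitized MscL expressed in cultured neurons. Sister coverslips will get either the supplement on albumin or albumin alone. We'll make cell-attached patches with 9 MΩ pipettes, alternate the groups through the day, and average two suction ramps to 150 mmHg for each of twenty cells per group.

Best answer: You want a property of the channel in its bilayer, but you'll read it from the first two pulls on a composite material. When one layer of a composite initially takes the strain, it can dominate the measurement, and changes in the other layer go unseen.

The resisting layer here is probably the cytoskeleton. Both groups could respond only near your pressure ceiling, leaving you to conclude that the lipid has no effect on gating. Even a positive result might reflect altered cell mechanics.

Early suction on neuronal patches often produces partial MscL responses, whose threshold is almost the same for wild type and a sensitized mutant. That mutant's much lower threshold is revealed only by the full responses that emerge with repetition. Whether a lipid effect is hidden in the same way is untested, but I wouldn't rely on a readout that can miss so large a change.

Give each patch around ten ramps, allowing the current to recover each time, and do likewise in reporter-only cells. Without seeing treatment or pressure, separate bursts of small events from big, smooth currents that end abruptly on release. Add some excised patches, whose thresholds should match the second class. For each group, report partial thresholds, cycles to conversion and the fraction never converting, and test the supplement's effect on full thresholds alone, one mean per cell.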